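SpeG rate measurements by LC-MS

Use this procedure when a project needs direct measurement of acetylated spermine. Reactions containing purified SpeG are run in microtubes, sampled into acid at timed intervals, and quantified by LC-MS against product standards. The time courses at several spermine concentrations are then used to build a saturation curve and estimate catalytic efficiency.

1. Keep spermine in all enzyme stocks, using 4 mM for storage and 0.4 mM at 40×. Spermine also binds allosterically and appears to prime SpeG. Whatever the detector, the customary start with polyamine-free enzyme can yield sigmoidal curves and efficiencies roughly a thousand times too small.
2. Dilute the working stock twentyfold into tubes containing double the intended spermine concentrations. Include the extra 10 µM in each final value, since the stock supplies substrate too.
3. Let the tubes stand before starting. No waiting time is established, so try longer ones until the rate holds steady.
4. Initiate with an equal volume of 2 mM acetyl-CoA. Withholding it until now lets spermine bind without being consumed.
5. Sample early, staying near or below 10% conversion, because primed SpeG can turn over hundreds of times per second.
6. Compare Hill and hyperbolic fits. Millimolar half-saturation or a sigmoidal shape is a reason to review the dilutions.
7. Process unprimed tubes identically and document the mixing order. The mechanism is unproven, and the benefit may differ with your homolog and conditions.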